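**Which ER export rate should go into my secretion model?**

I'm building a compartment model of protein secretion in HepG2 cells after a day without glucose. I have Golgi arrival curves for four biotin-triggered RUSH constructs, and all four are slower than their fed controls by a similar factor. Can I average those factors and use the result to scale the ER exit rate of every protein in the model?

**Best answer:** Hold off on scaling. Your constructs share one trigger, so sluggish biotin uptake or unhooking could produce that common factor even with transport unchanged.

Repeat the comparison with a self-aggregating FKBP cargo, released by 50 µM SLF ligand in each condition's medium. Also measure how quickly endogenously tagged ERGIC-53, which needs no trigger, accumulates in new peripheral puncta. Prolonged starvation can leave RUSH delayed when both these readouts have recovered, though that needs checking in HepG2. Lower the global rate only if both slow along with RUSH.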